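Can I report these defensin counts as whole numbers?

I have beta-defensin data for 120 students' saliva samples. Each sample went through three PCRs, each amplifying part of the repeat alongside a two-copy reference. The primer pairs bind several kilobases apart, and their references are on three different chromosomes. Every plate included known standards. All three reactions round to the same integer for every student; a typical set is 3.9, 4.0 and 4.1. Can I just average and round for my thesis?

Yes. Average them, round, and report the result as diploid copy number.

The time to hesitate over a clean integer is when it comes from just one primer pair. A variant under a primer, particularly in a pseudogene, can stop one copy amplifying. The sample then reads one too low however often you repeat it, and the call has to be described as the number of copies detected by that assay.

You have three separate pairs of primer sites and three different references, and they agree for every student. A variant at one site would lower one assay and leave the other two alone, giving something like 3, 4 and 4. Your data contain no such pattern, so you already have the independent confirmation that matters.

Finish the analysis in the ordinary way.

1. Keep each assay calibrated separately against the standards on its own plate, since the raw peak ratios need not be on the same scale.

2. Apply your usual checks for weak or saturated peaks and clean no-template controls.

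3. Take the mean of the three calibrated values for each student. In your example, (3.9 + 4.0 + 4.1)/3 = 4.0.

4. Round to the nearest integer and enter it under "Diploid beta-defensin copy number". That student has four copies.

5. Put the three unrounded values in an appendix so that readers can see the agreement.

6. In your methods, give the primer positions, reference loci and standards, and state that three independent paralog ratio tests gave concordant calls in all samples. Say whether any samples failed and were repeated.

There are no discordant samples to clone or sequence, and there is no reason to add another platform or attach an undercounting footnote to these calls. Go ahead and use the integers in the rest of your thesis.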